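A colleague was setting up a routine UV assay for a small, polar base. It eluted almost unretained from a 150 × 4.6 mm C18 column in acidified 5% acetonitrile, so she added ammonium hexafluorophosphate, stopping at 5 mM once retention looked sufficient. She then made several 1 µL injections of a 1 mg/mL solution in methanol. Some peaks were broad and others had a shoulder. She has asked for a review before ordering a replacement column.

Replacing the column is the usual first move, because so small an injection seems above suspicion. Here a new column may well behave the same way. When a low concentration of chaotropic anion supplies the retention, the sample solvent can cause erratic shapes at under 0.1% of the void volume. The plug may upset the local counterion equilibrium, although the explanation remains open.

The decision to revisit is stopping at 5 mM. She should increase the salt to about 20 mM, re-equilibrate and, where solubility permits, dissolve the base in mobile phase. Any excess retention can be trimmed with more acetonitrile or a higher temperature. If she has to keep both the original eluent and methanol, she should try 0.5 µL.

She should then superimpose about six replicates at her working volume, solvent and top concentration. Consistent areas are insufficient, since the profiles must agree too. If variation persists, injecting equal amounts in methanol and in mobile phase will test the solvent's role. No exact salt threshold is known, and it may differ among bases and columns.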